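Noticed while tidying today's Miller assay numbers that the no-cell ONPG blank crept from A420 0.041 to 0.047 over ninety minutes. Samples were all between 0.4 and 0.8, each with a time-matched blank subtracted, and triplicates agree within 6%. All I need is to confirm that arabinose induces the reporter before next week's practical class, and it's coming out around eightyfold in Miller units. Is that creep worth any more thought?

No, that creep is harmless. A rise of 0.006 over ninety minutes is consistent with slight spontaneous ONPG hydrolysis or ordinary instrument drift. It amounts to 1.5% of your lowest reading, well inside the spread of your triplicates, and your time-matched blanks have already removed it.

With readings in a comfortable range and roughly eightyfold induction, you've confirmed that the reporter works, and there's no need to repeat it.

For the class, keep the same strain, arabinose concentration and induction time, and make the ONPG fresh that day. Put today's culture volumes and reaction times in the handout so that the students land in the same absorbance range.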